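A hasty reader, seeing a mutant bacterium kill insects as fast as its parent, would call the missing gene useless. Yet even a tiny injection of a highly lethal species can hide mild weakening, probably by overwhelming the host anyway. The difference emerges at doses that some insects survive.

Likewise, a Borrelia mutant that colonises ordinary mice poorly can equal its parent in immunodeficient mice, probably because both approach the largest burden the host supports. A smaller inoculum separates them. Both tests are so easily passed that unequal strains tie.

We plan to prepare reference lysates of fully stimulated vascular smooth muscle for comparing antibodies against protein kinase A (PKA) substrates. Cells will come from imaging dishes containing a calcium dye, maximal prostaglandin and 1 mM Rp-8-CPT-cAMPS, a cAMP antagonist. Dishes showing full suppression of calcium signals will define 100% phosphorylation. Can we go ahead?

The acceptance rule treats a top score as proof of undiminished activity, although scores stop rising once activity is merely sufficient.

| Part | Infections | Muscle cultures |
|---|---|---|
| Ample input | Inoculum | Maximal prostaglandin |
| Partial handicap | Mutation | Antagonist |
| Capped outcome | Death or burden | Calcium suppression |

Inhibited dishes would qualify, setting the reference too low and inflating every percentage calculated from it. Lowering the input, as in the infections, would defeat the purpose of a fully stimulated standard.

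The blot and the function have different reserves, probably because the function needs just one small PKA pool. Expect this antagonist, which wipes out phosphorylation evoked by 8-Br-cAMP, to remove part of the prostaglandin-evoked signal while maximal suppression remains. Make the reference from antagonist-free dishes, confirm the phosphorylation plateau by blotting a prostaglandin concentration series, and define 100% as that plateau's increase over basal.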